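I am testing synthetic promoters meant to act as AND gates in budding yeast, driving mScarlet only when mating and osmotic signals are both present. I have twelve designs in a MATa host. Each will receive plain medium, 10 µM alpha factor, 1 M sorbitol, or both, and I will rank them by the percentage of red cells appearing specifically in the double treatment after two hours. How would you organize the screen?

Change the osmotic input to KCl before ranking anything. Sorbitol plus this much pheromone can kill roughly a third of the cells, and dead cells may fluoresce red. Even a broken promoter could therefore look like an AND gate. With KCl, expect nearer one death in twenty cells.

Make normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor, and mix it 1:1 with log-phase culture.

First put your host, without mScarlet, through all four conditions. This reveals red signal unrelated to your designs. Stain samples with 0.01% methylene blue before treatment, at two hours and at the endpoint, and calculate the blue fraction among several hundred cells. The expected death rates come from one strain background, so yours may differ. If death is high, use the single-input controls to choose which dose to reduce.

Then screen for about three hours, since salt delays the mating response. Identify dead cells independently of red fluorescence, rank the designs on survivors, and report how many you excluded.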